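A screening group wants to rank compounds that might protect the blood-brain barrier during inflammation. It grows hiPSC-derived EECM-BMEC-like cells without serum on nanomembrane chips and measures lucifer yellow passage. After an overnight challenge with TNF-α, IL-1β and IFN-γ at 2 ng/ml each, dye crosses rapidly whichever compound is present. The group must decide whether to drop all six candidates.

**1. Does this result show that the compounds are ineffective?**

It does not, because the challenge may have stripped cells from the membrane. These cultures can lose cells at 50 to 100 pg/ml per cytokine, and the group used at least twenty times that. A junction-strengthening compound cannot seal bare membrane.

**2. How should the group choose a better challenge?**

It should expose compound-free chips overnight to 0, 1, 10, 25, 50 and 100 pg/ml each. Before adding dye, it should scan every live membrane completely by phase contrast, and afterward it should count nuclei. The right dose increases leakage while leaving cells in place. About 25 pg/ml is the starting guess for breakdown, whereas 10 pg/ml mainly activates. Those values rest on one cell line and platform, so the group's own series decides.

**3. What should accompany each compound's permeability result?**

The group should report coverage, nuclear counts and the number of chips too damaged to assay. Leaving those chips out would understate injury and could make a useless compound look protective.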